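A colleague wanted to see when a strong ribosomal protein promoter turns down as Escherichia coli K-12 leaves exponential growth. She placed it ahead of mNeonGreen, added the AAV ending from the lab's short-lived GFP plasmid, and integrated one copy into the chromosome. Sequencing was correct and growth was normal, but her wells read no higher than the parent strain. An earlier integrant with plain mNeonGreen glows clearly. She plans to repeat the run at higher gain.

Higher gain is unlikely to help. When only the tagged strain is dark, suspect excessive degradation. AAV is a moderate ssrA tag on plasmids, but at single copy it can erase even a strong promoter's signal, probably because proteases consume the smaller protein supply before it matures. mNeonGreen is also unusually sensitive to tagging.

She should rebuild with the nominally slow ASV tag. On chromosomal mNeonGreen, she can expect to keep a little over half the brightness, with a half-life near an hour.

Experience differs between labs, so she should verify this beside the parent and an untagged integrant at the same locus. Provided the cells are sensitive, she should stop translation with chloramphenicol and spectinomycin and read every ten minutes for three hours. After subtracting background and dividing by optical density, she can take the half-life as the time when the tagged-to-untagged ratio halves. She should do this in both exponential and early stationary cultures, then confirm that the reporter follows a known shutoff.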